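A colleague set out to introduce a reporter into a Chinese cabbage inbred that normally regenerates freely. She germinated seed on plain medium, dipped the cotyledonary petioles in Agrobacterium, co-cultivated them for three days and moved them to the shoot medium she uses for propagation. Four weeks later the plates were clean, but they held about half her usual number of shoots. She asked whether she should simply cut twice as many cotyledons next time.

Such counts arise because infection itself suppresses regeneration and can raise the tissue's NAA requirement. Doubling the explants leaves both problems in place. She should germinate the donor seed on 50 µM tenoxicam, which dampens plant immunity, and omit it afterwards. That may yield roughly a third more shoots, whereas adding it during co-cultivation or shoot induction is unlikely to help. The evidence is thin, so she should include a solvent control. She should also compare her usual NAA level with several higher ones on inoculated explants, keeping cytokinin fixed.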